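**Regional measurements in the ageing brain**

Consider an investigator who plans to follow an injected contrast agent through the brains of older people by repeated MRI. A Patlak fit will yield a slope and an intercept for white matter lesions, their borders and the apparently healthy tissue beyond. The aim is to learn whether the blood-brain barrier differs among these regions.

Slow leakage depends on both the permeability of vessel walls and the amount of wall in a volume of tissue. The slope approximates their product, so a simple regional comparison cannot separate them.

Among older people, steeper slopes often accompany larger intercepts, which represent plasma volume (vp). Laboratories report differing patterns, however, and in small vessel disease both values can dip at lesion borders. Begin by inspecting their directions in the data at hand.

Choose comparison tissue at a similar depth between cortex and ventricles. Estimate the regional slope difference in a repeated-measures model, then refit the identical model with regional vp as a covariate. A material change in the estimate shows that the interpretation rests on the adjustment.

The adjusted figure is no measure of permeability either. A few wide vessels can contain as much plasma as many narrow ones while offering less surface, so adjustment may conceal a real barrier defect.

A workable default is to tabulate vp beside both contrasts. Reserve the word "permeability" for analyses that estimate surface separately, for example by vessel architecture imaging.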